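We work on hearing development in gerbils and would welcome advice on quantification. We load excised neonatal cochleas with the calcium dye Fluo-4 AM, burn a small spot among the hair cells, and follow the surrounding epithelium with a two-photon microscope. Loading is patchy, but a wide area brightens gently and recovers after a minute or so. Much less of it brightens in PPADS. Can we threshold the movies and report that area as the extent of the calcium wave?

Find out first how much area passes your threshold with no Fluo-4 present. Injured mouse cochlear epithelium can brighten under two-photon imaging without an indicator, for about as long as your signal, and PPADS suppresses that too. Your map could therefore include tissue whose brightening does not report calcium. The evidence is limited and comes from mice, so check it directly in gerbils.

1. Sham-load cochleas from several littermates, using the same solvent and incubation but omitting the dye. One is too few, because the effect appears irregularly.
2. Burn equal spots, holding turn, depth, wavelength, power and gain constant.
3. Subtract a quiet region, then each pixel's average over the 30 seconds before the burn. Apply one noise-based threshold to this ΔF in both groups. Thresholding ΔF/F₀ would exaggerate changes in dark, unloaded tissue.
4. In both groups, test PPADS at a fresh site within each cochlea, and include untreated pairs.

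Report calcium spread where the signal fits dye-filled cells and stands well above the sham response. The loss with PPADS should likewise be greater than in shams.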